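A tiny drop of tracer, placed in the descending fibres of a newborn mouse's brain, labels many cortical neurons but almost none of the earliest born. Treating unlabelled neurons as a separate class then scrambles the birth order. Any method that reaches only part of its target can turn its own gaps into apparent biology.

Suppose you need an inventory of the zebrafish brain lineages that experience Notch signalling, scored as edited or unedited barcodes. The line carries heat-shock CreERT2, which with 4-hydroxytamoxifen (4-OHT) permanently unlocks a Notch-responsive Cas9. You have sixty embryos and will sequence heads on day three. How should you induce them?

An inventory depends on reach, because whatever goes untouched is listed as absent. Induction is your injection, and cells that fail to recombine are your untraced neurons, so weak induction will undercount Notch lineages.

Although excision is permanent, each shock probably recombines few cells. In juvenile brain cells, expect about 20% editing from one, little more from three far apart, and about 80% from this schedule, without detectable added mortality; day-three heads will probably read lower because they include non-neural tissue. It has had limited testing, so confirm it in your line.

1. Heat eight-hour embryos to 37°C for 35 minutes, then incubate overnight in 10 µM 4-OHT.
2. At 24 hours, give each its own PCR tube with 100 µl of the same solution.
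3. Cycle 16 times between 37°C (25 minutes) and 28.5°C (45 minutes), renewing the drug after the fourth.
4. At about 48 hours, allow four hours in dishes of 4-OHT, then wash.
5. Expect larger deletions, retain short amplicons, and report the unmappable fraction.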